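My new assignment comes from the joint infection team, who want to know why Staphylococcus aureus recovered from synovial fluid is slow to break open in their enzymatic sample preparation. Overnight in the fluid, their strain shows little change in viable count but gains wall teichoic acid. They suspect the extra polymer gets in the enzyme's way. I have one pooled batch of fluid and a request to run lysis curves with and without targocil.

Suppose the two curves match. I wouldn't know whether the polymer was irrelevant or the drug had failed to hold it down. That is a real possibility, because non-growing S. aureus in human serum can build up D-alanylated teichoic acid in 128 µg/ml targocil, despite the drug's broth potency. Blocking TarO, at the start of the pathway, can prevent the buildup where this export inhibitor doesn't. The evidence covers only one strain background in serum, so I can't assume the same order in joint fluid.

I'll divide the pool among no drug, targocil at 128 µg/ml, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, dosing from the start. Exponential broth cells will set the baseline, and plating will reveal any lethal dose. After matching cell numbers, I'll extract the polymer, quantify it with alcian blue on native gels, and measure its D-alanine enzymatically.

Both measurements must give (drug − broth)/(fluid − broth) close to zero before I trust a lysis curve. Failing that, I'll revise the dose or compound. I'll also track peptidoglycan and look for agreement between the TarO drugs, since tunicamycin has that second target pathway.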